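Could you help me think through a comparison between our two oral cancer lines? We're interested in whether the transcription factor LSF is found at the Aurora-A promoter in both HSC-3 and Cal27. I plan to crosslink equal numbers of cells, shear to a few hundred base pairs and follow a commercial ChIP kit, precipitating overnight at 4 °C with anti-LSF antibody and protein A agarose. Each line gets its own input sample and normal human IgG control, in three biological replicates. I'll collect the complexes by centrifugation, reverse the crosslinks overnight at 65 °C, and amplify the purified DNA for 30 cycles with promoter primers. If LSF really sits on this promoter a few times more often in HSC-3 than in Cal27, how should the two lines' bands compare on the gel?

You would expect a stronger anti-LSF band from HSC-3, judged against each line's input. Nonspecific pull-down could blur that if it rivalled the true signal, but DNA sticking to beads or immunoglobulin would show in your IgG lanes. Cross-reactivity wouldn't show there, but nothing here suggests it, and it would have to be substantial to hide a severalfold difference. Recovery through a partner protein still reflects LSF at the promoter.

So the expectation holds: HSC-3 should be brighter, Cal27 weaker, and both IgG lanes faint or blank. Thirty-cycle endpoint PCR can compress the difference, so read the gel for direction and use qPCR if you want the fold change.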